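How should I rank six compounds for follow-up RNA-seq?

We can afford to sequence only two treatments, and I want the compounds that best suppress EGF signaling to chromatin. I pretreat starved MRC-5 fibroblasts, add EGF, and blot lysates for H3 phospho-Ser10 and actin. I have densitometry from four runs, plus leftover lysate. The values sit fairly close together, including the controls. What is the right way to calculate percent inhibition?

Percent inhibition needs a measurable EGF response, and your antibody may be hiding it. In starved fibroblasts, the detectable gain in serine-10 phosphate is on H3 that is also dimethylated at lysine 9. Many phospho-Ser10 antibodies cannot bind that form, so you could be ranking noise. Remeasure before choosing.

1. Get an H3K9me2S10ph antibody for your main readout. Test both phospho-antibodies on nitrocellulose carrying 0.5 and 1 µg spots of unmodified, K9me2, S10ph and K9me2S10ph peptides. Add phosphorylated K9me3 and acetylated versions if you can. The new antibody must recognize only its target.
2. Use cultures starved for about 24 hours, and confirm matching cell cycle profiles. Mitotic cells carry plenty of the dual mark and could distort your ranking.
3. Begin with 750 pM EGF for 30 minutes, since the signal fades afterward. Run a time course if your line responds weakly.
4. Blot in parallel for the dual mark, conventional S10ph and total H3. Block with BSA and find each antibody's linear range. Loss of H3K9me2 is no substitute, because that pool is too large to shift measurably.
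5. Divide each band by actin, or by total H3 for acid extracts. Divide again by the mean normalized vehicle value to get fold change, F. Keep the marks separate, as intensities from different antibodies are not comparable.
6. Include SB747651A pretreatment (5 µM, two hours), which should prevent induction. MSK2 knockdown should do likewise, while MSK1 knockdown should not.
7. Set replicate numbers from pilot scatter. You may need ten or more.

Once EGF alone clearly exceeds vehicle, calculate:

Percent inhibition = 100 × (F with EGF − F with EGF and compound) / (F with EGF − 1).

Not every lab sees this pattern, so check which mark rises in your controls before committing to sequencing. Mass spectrometry can settle ambiguous blots, although any bulk measurement can miss changes at individual promoters.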